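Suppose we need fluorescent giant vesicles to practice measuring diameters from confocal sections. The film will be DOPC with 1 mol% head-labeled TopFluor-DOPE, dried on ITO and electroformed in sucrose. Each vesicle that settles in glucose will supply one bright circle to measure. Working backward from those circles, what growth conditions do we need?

A measurable circle requires a settled vesicle, which requires a dried film that swells into closed, sucrose-filled shells. The conditions therefore follow from how the particular film swells.

A DOPE/DOTAP film with about 5 mol% head-labeled TopFluor-DOPE gives no usable vesicles uncooled, and needs three hours near 3 °C at raised AC amplitude. Our film has the same label, but it is DOPC with just 1 mol% dye, which swells well under ordinary conditions. It follows that we should run the standard uncooled protocol, settle the vesicles, and measure their diameters.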